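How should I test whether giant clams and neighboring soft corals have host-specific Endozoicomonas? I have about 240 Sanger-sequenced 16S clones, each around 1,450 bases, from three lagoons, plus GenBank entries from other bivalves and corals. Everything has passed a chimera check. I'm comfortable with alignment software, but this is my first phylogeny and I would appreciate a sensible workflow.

Most people would align everything, build one tree, and circle the clam branches with high bootstraps. Unfortunately, one Endozoicomonas cell can contain quite different 16S copies, so those branches may reflect copy type.

Start by adding the separate copies from finished genomes to your alignment. Find stretches that distinguish copies within a strain and appear again in other strains. Sort your clones and all the GenBank entries by those stretches, since there is no accepted percentage cutoff. Put unclear ones aside and work on one type at a time, beginning with the best-referenced. Don't be surprised if a third fall outside it, and check whether one host loses more.

Next, realign with Hahella as an outgroup and run likelihood and parsimony searches with 1,000 bootstraps each, plus a converged Bayesian analysis. They may disagree on around two-thirds of their splits, so circle only what their strict consensus keeps. A clam clade spanning your lagoons can survive an unresolved backbone, though separating symbionts of related clam species may take genomes.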